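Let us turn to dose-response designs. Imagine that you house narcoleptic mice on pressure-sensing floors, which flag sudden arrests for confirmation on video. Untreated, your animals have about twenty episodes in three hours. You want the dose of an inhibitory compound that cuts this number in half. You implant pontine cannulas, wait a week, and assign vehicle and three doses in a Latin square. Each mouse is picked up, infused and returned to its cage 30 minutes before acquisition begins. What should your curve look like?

Most people sketch a curve descending from twenty, or from ten to allow for surgery, and both starting points are probably far too high. The cannula and vehicle infusion together can take away some 95% of episodes. Your curve then starts near one, and every dose is squeezed between one and zero. A better sensor cannot help, because the arrests are not happening. Experience with intraperitoneal saline will not warn you either, since it leaves the rate roughly intact.

Work out the cost for just one dose against vehicle. For 80% power at two-sided 5%, you need n = 7.85 × [1/m + 1/(Rm)] / (ln R)² mice, where m is the vehicle total per mouse and R is the rate ratio. Halving from ten takes about five mice. Halving from one takes about fifty.

So establish the top of the curve first. This estimate rests on narrow evidence, and you should measure pilot animals intact, implanted, and then infused with vehicle. If few episodes survive, test whether habituation or remote delivery brings them back before you attempt an inhibition curve.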